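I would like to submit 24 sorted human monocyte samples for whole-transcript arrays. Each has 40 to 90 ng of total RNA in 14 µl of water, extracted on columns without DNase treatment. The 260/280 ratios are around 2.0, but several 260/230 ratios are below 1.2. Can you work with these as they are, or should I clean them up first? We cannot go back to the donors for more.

Yes, these should be workable, and I would skip the cleanup, which risks losing RNA you cannot replace. At 3 to 6 ng/µl, even a trace of guanidine from the columns lowers the 260/230 ratio, usually without affecting amplification.

Your amounts suit a low-input kit such as GeneChip WT Pico, using about 5 ng for every sample. Genomic DNA matters more because it can amplify too, so treat an aliquot of each with a heat-labile, double-strand-specific DNase that needs no purification afterward.

Absorbance is unreliable at these concentrations, so first quantify by RNA fluorescence assay and check integrity on a Bioanalyzer Pico chip. Then pilot two of the lowest-ratio samples beside control RNA, and bead-purify only if they amplify poorly. Keep the remainder at −80 °C and ship on dry ice.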